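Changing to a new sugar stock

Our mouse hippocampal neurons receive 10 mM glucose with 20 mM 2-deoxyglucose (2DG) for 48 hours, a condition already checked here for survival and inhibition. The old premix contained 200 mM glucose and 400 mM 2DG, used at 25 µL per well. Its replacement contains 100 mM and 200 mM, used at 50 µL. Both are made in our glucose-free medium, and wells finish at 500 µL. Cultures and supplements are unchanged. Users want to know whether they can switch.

1. Calculate what reaches the cells. Lowering both sugars in the well can increase neuronal death despite an unchanged ratio, because glucose that is adequate alone may be inadequate with 2DG.
2. Note that 50 µL of the new premix in 500 µL still gives 10/20 mM. The neurons receive the same concentrations and total supply, so no new titration is needed.
3. Switch stocks and treat as usual, since the existing validation applies.
4. Keep the routine control with equal glucose and mannitol replacing 2DG, which matches osmolarity.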